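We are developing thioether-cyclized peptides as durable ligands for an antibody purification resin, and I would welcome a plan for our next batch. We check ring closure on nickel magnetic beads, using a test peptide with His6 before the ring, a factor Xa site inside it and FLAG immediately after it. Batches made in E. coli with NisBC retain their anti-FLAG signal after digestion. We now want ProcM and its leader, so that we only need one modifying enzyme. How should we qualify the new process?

Your changeover should include the detection tag. FLAG is present while the peptide is being modified, so it puts a dense patch of charge into the substrate, right beside the ring. NisBC can tolerate this where ProcM yields no cyclized product, however broad its natural range. Carrying the test peptide over unchanged could make you reject a usable process.

Make an HA and His6 peptide your lead candidate, and buy an anti-HA antibody. Produce the FLAG version in parallel. Charge is a plausible explanation rather than a proven one, and your ligand may behave differently.

Split each preparation between factor Xa and mock digestion, wash the beads, and detect the appropriate tag. Divide the digested reading by the mock reading and multiply by 100. Compare that value with preparations lacking ProcM and with alanine replacements at each bridging residue.

If only the HA peptide rises above those controls, adopt it and confirm the ring by fragmentation. If neither does, check ProcM on a natural substrate. Finally, verify closure in the exact construct destined for the resin.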